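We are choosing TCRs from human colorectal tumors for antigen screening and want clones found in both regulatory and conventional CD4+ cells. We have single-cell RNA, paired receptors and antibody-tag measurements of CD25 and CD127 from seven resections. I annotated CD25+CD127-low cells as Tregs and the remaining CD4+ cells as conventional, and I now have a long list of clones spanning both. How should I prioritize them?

The usual approach is to rank clones by abundance under your two labels, but it assumes that CD25+CD127+ cells are conventional. In breast tumors, these cells can resemble activated Tregs and account for much of the sharing with them. Some of your candidates could thus consist entirely of Treg-like cells. The breast evidence is thin, and you need to verify the pattern in colorectal tissue.

Split each patient's cells into CD25-negative, CD25+CD127-low and CD25+CD127+ groups. Compare FOXP3, CTLA4, CCR8 and LAYN across them, cell by cell. If the double-positive cells express this program, they should not count as a clone's conventional members. If they lack it and strongly express CD40LG, TCF7 and ANXA1, your annotation is reasonable. Confirm FOXP3 in the CD127-low group as well.

Next, tabulate every clone across the three groups and report the three pairwise Morisita–Horn similarities per patient. Prioritize clones with several convincing Tregs and several convincing conventional cells. Keep those shared only between Tregs and Treg-like double-positive cells on a separate list, as possibly involving an intermediate state.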